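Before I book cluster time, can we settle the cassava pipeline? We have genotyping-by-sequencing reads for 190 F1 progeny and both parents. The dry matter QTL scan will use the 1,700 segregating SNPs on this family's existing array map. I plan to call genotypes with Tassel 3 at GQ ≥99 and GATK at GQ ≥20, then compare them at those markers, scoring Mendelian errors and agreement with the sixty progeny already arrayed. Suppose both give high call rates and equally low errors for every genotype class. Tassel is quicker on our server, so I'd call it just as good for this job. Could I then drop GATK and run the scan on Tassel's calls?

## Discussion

What could Tassel lose between reads and genotypes? It trims reads into short tags and discards rare ones. It may therefore find a different set of variants from GATK. A comparison at known array SNPs says little about performance elsewhere. Does that matter here? No, because the scan uses only those 1,700 markers. The test covers the same sites as the job.

Could the strict filter flatter Tassel? A caller can look accurate by keeping only easy genotypes, and GQ values aren't comparable between programs. But the premise is that both retain high call rates. Tassel would not be buying its accuracy with missing data, so the unequal thresholds don't trouble me.

What about heterozygotes? Cassava has many, and shallow sequencing can miss one allele and produce a false homozygote. A quality filter can also remove one class more than another. Mendelian checks alone would miss some of this, since the wrong genotype is often legal in the cross. But the array supplies an independent measurement, and errors are scored for every class. High call rates with equally low errors leave little room for serious distortion.

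Do sixty progeny speak for the other 130? They share the same parents, so the same haplotypes are segregating. They supply up to about 100,000 genotype comparisons. Nothing described suggests that the others were sequenced differently, and call rates and Mendelian checks cover them too.

Could the remaining errors damage the map? Its order and distances already exist, so these calls won't inflate it. Scattered mistakes may cost a little power, but I expect about the same cost from either caller.

If the comparison comes out as you suppose, I am confident Tassel is just as good for this scan. Yes, drop GATK and book the time for Tassel.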